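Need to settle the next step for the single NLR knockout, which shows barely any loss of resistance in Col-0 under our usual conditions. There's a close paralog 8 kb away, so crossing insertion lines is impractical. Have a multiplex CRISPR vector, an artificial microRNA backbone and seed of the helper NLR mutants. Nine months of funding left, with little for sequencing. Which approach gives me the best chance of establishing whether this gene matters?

Use multiplex CRISPR to knock out both genes, since paralog redundancy is the likeliest explanation. Put two guides early in each gene, with egg-cell Cas9 if available, and dip Col-0 now. Outer cuts can delete the pair, giving a cheap PCR screen, but check that no other gene lies between them.

Meanwhile, retest the single knockout against Col-0 at 22 and 24°C, with empty-vector controls. Slight warmth can disable backup resistance and expose a phenotype, as with rps4, though this varies between labs and may not hold for your gene.

Screen 50 to 100 T1 plants around month three, select Cas9-free homozygotes in T2, and Sanger sequence two independent alleles. That allows infections by month seven or eight. Keep paralog-only mutants, because comparing them with the double shows whether your gene matters. Dipping your existing knockout too gives a second route.

The microRNA is a fallback if editing fails or the double is lethal, though partial silencing makes negatives inconclusive. Helper mutants make useful susceptible controls but can't implicate your particular gene.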